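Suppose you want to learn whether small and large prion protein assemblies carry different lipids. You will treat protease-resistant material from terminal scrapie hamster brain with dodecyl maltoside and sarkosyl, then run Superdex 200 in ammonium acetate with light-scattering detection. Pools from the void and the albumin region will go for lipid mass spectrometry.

Some large prions prepared this way elute beside albumin when the eluent lacks detergent.

1. What would that do to the lipid comparison?

Both pools could contain large multimers, so lipid differences could not be attributed to size.

2. Would scattering confirm small assemblies?

No. Micelles can dominate that region's signal, so run a matched detergent blank and discount peaks it reproduces.

3. Which fractions should be analyzed?

Laboratories obtain different size distributions, so establish yours by running the load and pools on velocity gradients with standards. Submit fractions grouped by sedimentation rate.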